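Does weak staining mean little protein? The immune receptor Siglec-1 grips sugars on its own cell, which hides it from one antibody. Clip off the sugars and staining rises, although a second antibody reports about as much receptor as before.

One antibody against the enzyme METTL3 detects both nuclear and cytoplasmic protein on denaturing blots, but largely overlooks the cytoplasmic share in fixed cells, possibly because partners or folding intervene. In each case, staining leaves out protein that is there.

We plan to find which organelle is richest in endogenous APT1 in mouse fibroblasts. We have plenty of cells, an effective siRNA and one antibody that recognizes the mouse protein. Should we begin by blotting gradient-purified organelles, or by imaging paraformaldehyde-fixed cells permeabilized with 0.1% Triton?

Imaging requires access to a site within crosslinked surroundings, and obstructed molecules go uncounted. Like cytoplasmic METTL3, APT1's main pool could be missed, and there is no known covering to clip off as with Siglec-1.

Begin with the blots. In human cells, ordinary staining can miss endogenous APT1, probably through masking, while denaturing retrieval can show it mainly in mitochondria. The Golgi and plasma membrane pattern of fluorescent fusions seems tag-driven and is no guide. Reports conflict, and for mouse cells this is only a suspicion. To check, replace Triton on some coverslips with 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, followed by 95°C for 5 minutes. Accept staining that fades with siRNA and agrees with the fractions.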